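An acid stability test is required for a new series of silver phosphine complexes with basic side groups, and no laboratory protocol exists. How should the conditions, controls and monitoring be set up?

I would run an NMR titration to find how much acid each complex tolerates, followed by a time course. The acid's anion matters for silver chloride complexes: triflic acid, and probably HBF4, can precipitate AgCl even when cold, whereas HCl can keep silver bound, apparently as P–AgCl2⁻.

1. Prepare about 10 mM complex in 0.6 mL of dry solvent under nitrogen, in foil-wrapped tubes. CD2Cl2 suits low-temperature work, while CD3CN dissolves the salts better but competes for silver. Avoid CDCl3, which often contains HCl.
2. Use a fresh, titrated stock of HBF4 etherate, or triflic acid in acetonitrile. Add 0, 0.5, 1, 2 and 5 equivalents per basic group, counting those groups so that the series is comparable. For chlorides, also test one equivalent of HCl in dioxane, added to a CD2Cl2 sample in dry ice. Acquire at −70 °C and warm in steps to find each complex's limit, which may be as low as −50 °C.
3. Hold fresh samples at 1 and 5 equivalents at 25 °C, recording proton and phosphorus spectra immediately and after 1, 4 and 24 hours, then a week. Duplicate the key runs.
4. Include complex without acid, free ligand with and without acid, and ideally an analogue lacking the basic group. A spectrum of the phosphine oxide helps with assignments.
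5. Integrate against a sealed capillary standard, such as triphenylphosphine oxide, using inverse-gated decoupling and a delay of five times T1. This exposes material lost as precipitate.
6. Record the starting and final spectra at −60 °C or below in CD2Cl2, or near −35 °C in CD3CN. Resolved silver coupling shows bound phosphine, although its absence may only mean fast exchange. A doublet of roughly 500 Hz that collapses on proton decoupling identifies protonated phosphine.
7. Finish by neutralising with a hindered base, such as diisopropylethylamine, and measuring recovery. Note any solid, since white or cream suggests silver halide or ligand salt and black suggests silver metal.

Define stability beforehand, for example as at least 95% remaining bound after 24 hours with no precipitate, and name the acid with each result. Pilot one complex first to choose sensible intervals. If your complexes contain halide, test a halide-free version alongside them. For biological or aqueous use, substitute buffers at the relevant pH and test chloride separately.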